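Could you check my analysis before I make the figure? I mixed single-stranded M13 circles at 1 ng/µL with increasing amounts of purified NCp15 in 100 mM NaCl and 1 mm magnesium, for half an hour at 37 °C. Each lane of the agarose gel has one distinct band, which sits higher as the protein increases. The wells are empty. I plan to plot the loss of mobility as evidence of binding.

Go ahead with that plot. Scoring retardation alone becomes misleading when mature NCp7 nears saturation on dilute single-stranded circles with magnesium, because it compacts them into particles that run ahead of free DNA. Your protein is the precursor NCp15, which coats DNA and slows it, so the conventional reading applies. Your distinct bands and empty wells also give no sign of aggregation.

Measure each band's distance from the well, divide by the distance for protein-free circles, and plot that value against NCp15 concentration. Report the decline as binding.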